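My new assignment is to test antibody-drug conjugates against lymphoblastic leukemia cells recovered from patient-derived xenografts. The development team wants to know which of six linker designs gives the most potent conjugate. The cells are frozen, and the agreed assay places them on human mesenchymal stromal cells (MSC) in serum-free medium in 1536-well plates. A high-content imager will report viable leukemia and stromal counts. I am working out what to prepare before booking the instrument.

Each point on these curves starts as a picture in which software outlines nuclei and sorts them into leukemia and stroma. That works while the cells lie spread across a continuous sheet. Primary leukemia cells introduced in fresh medium can cause the sheet to tear and bunch up with them. Stromal counts then drop and leukemia counts scatter, which I might mistake for feeder toxicity or a difference between linkers.

The precaution I need is to bring the leukemia cells into the wells in medium that MSC have lived in for three days. For a Thursday thaw, my calendar runs as follows.

On the preceding Friday, I seed extra MSC dishes in growth medium. On Monday, at about 70% confluence, I give them a PBS rinse and serum-free assay medium. On Wednesday, I put 900 washed MSC into each assay well in 4 µL of fresh assay medium, so nothing needs exchanging later.

On Thursday, I draw off the medium from the extra dishes and spin out stray MSC. Without storing or diluting the supernatant, I suspend the thawed cells in it at 2.5 million per mL. I gently top up each well with 2 µL, reaching one part conditioned medium to two parts existing medium. On Friday, 24 hours later, I add conjugates in minimal volume, and on Monday I image.

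On both of those last days, I look for bare patches and clumps in cocultures, since feeder-only wells would stay intact regardless. I also check vehicle wells for missing stroma and noisy replicates. Strong detachment means a repeat, and a good first run does not excuse skipping conditioning.

Support for this is modest, and xenograft cells and conjugates go beyond it. Before ranking linkers, I will test several samples in fresh and conditioned medium. Wherever both sheets hold, I want endpoint viability and potency to differ no more than ordinary repeats.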